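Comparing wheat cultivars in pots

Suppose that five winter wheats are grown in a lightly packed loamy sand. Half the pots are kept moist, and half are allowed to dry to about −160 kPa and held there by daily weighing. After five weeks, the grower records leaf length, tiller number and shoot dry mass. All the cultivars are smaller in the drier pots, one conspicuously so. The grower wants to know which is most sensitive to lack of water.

Begin by measuring how hard the soil has become, using a penetrometer with a 2 mm, 30° cone in wet and dry pots. Despite light packing, loamy sand can strengthen from about 0.3 to 1 MPa by −200 kPa. At 0.75 MPa, expect even well-watered wheat to lose roughly a tenth to a fifth of its leaf length and a quarter to a half of its tillers. Extra nitrate does not prevent this. A ranking by stunting may therefore mainly reflect sensitivity to root impedance.

Next, calibrate resistance and matric potential against water content, so that daily weights track both stresses. Larger plants dry their pots sooner.

At harvest, compare root diameters at equal nitrate supply, since nitrate also increases diameter. Thickening of around 10–20% points to impedance, whereas water stress alone tends to leave roots thinner or unchanged.

Then fit T = a + bS + cR, where T is final daily transpiration, S is shoot dry mass and R is root length density, and add watering treatment. If size explains most of the variance and treatment adds little, water supply was probably secondary. This is only supporting evidence, because size itself responds to treatment.

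Finally, impose impedance alone. Grow the same cultivars in sand columns standing in nutrient solution, with the water table 30 cm down. About 17 kg on a 14 cm surface disc gives roughly 0.75 MPa, against 0.2 MPa under foam dummies. Compare stressed-to-control ratios and rankings, since absolute biomass can differ tenfold between systems. Matching responses support impedance as the cause.

Without these checks, report sensitivity to moderate soil drying, quite possibly through hardening, and state that sensitivity to water shortage has not been shown. The evidence is indirect and narrow, with cultivar agreement limited to leaf length in young wheat. Water shortage may dominate with severe drying, sparse roots or media that barely harden.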